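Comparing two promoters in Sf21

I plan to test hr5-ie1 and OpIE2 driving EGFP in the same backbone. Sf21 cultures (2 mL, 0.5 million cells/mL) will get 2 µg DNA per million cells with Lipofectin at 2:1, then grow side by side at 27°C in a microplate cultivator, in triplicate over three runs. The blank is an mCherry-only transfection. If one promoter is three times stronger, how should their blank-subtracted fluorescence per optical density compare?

Fluorescence per optical density reflects how much plasmid reaches the cells, how strongly it is expressed and how much biomass you divide by, so the question is whether the first or last would differ between your constructs.

Uptake is the obvious candidate, since lipofection varies and you have no co-transfected reference. However, both plasmids share a backbone and reporter, and go into the same cell batch with the same DNA dose and lipid ratio. The promoters change plasmid length only modestly, so copy numbers per microgram will be similar. Parallel wells might differ by roughly 10 to 30%, while the larger day-to-day changes affect both constructs together. Erasing a threefold difference would require the weaker construct to be delivered about three times better, run after run. Random variation will not do that. A badly degraded or misquantified DNA preparation could introduce a consistent bias, but that is unlikely with comparably prepared plasmids that pass the usual checks.

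The denominator could also mislead if one construct changed cell size or growth. Here both cultures receive the same lipid exposure and make the same fairly benign protein, with no viral infection to arrest or swell the cells. Any extra burden from stronger EGFP expression should be small beside a threefold difference. Your mCherry transfection is a suitable blank, because it reproduces the autofluorescence of treated cells while adding very little in the green channel.

You should expect the stronger promoter to give about three times the blank-subtracted fluorescence per optical density. Take the ratio at matched times within each run, once both signals are clearly above the blank and below detector saturation. Absolute values may move considerably between runs, but the ratio should stay near three, and the design can stand as it is.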